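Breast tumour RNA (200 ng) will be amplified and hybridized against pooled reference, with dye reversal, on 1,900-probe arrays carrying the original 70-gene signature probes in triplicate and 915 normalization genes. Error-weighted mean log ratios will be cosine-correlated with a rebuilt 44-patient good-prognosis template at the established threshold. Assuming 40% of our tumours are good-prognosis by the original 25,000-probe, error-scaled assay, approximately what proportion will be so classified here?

Once extracted, a transcript can no longer respond to its surroundings, so the expression state is fixed, provided that the RNA stays intact. It is then copied, amplified and labelled. Some sequences amplify better than others, but the same sequence in the reference experiences much the same bias, and dye reversal removes most of the labelling preference. An input of 200 ng represents many thousands of cells, so random loss of signature transcripts should be minor.

During hybridization, the labelled molecule meets the same probe sequence that it would on the large array. Its binding depends on sequence, concentration and stringency, and very little on whether 23,000 unrelated spots are present. The smaller array could still alter normalization, since a set dominated by prognostic genes would shift with the biology being measured. Here, 915 dedicated normalization genes provide an ample baseline, and triplicate signature probes reduce spot noise.

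The remaining concern is that error-weighted mean log ratios differ from the original error-scaled values, changing the relative weight of individual genes. Cosine correlation ignores uniform rescaling, although not gene-specific changes. Rebuilding the template puts both vectors on the new scale, however, and modest changes spread over 70 genes should largely preserve the pattern. If scores have a rough standard deviation of 0.3 to 0.4, moving the good-prognosis fraction by ten percentage points would take a systematic shift of about 0.1. Shifts of a few hundredths are more plausible with the same probes and a matched template. These would mainly reclassify borderline tumours, in both directions, with little loss of prognostic information.

The expected proportion classified as good-prognosis is therefore about 40%, give or take a few percentage points, with the small minority of discordant calls concentrated near the threshold.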